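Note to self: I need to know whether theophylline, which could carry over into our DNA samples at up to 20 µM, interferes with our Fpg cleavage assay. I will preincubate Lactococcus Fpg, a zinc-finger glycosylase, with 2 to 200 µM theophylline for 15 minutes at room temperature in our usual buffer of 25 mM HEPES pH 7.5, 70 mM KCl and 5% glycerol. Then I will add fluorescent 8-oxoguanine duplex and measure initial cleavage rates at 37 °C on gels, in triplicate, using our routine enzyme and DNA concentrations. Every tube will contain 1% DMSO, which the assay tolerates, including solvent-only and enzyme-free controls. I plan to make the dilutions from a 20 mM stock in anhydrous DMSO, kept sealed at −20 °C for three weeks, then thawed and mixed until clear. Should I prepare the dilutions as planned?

My highest concentration, 200 µM, is a hundredfold dilution of the 20 mM stock, which gives exactly the 1% DMSO I have allowed. The series runs from a tenth of the worst carryover to ten times it, so it covers the range I care about. I could be falsely reassured if the tubes held less theophylline than I intended, but theophylline is a stable compound, and three weeks sealed and frozen in dry DMSO offers it no likely route to decay. Anything that separated on freezing has redissolved once the stock is mixed and clear. Its solubility in water is tens of millimolar, so it will also stay dissolved in my buffer.

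Could it disturb the zinc finger during preincubation? Theophylline can coordinate metals through a ring nitrogen, but it is a weak ligand, whereas Fpg holds its zinc tightly with four cysteines. I see little prospect of it removing that zinc at micromolar concentrations in 15 minutes. As a purine, it might compete weakly with 8-oxoguanine, although it lacks the DNA backbone that provides much of the binding. Either effect would be real interference, which is what I want to detect, and initial rates at our routine enzyme and DNA concentrations will show whether it matters in our assay.

The measurement itself gives me little to worry about. Theophylline is mostly uncharged at pH 7.5, and 200 µM cannot appreciably shift 25 mM HEPES. It absorbs in the ultraviolet, well away from the usual fluorescent labels, and the gel separates it from the DNA anyway. The solvent-only tubes account for DMSO and for any activity lost while the enzyme waits, and the enzyme-free tubes would reveal cleavage that Fpg did not cause.

I expect little or no effect at 20 µM, though I am less sure of that outcome than I am that this design will test it fairly. Fresh stock or extra controls would cost time without changing my interpretation. I will prepare the dilutions as planned.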